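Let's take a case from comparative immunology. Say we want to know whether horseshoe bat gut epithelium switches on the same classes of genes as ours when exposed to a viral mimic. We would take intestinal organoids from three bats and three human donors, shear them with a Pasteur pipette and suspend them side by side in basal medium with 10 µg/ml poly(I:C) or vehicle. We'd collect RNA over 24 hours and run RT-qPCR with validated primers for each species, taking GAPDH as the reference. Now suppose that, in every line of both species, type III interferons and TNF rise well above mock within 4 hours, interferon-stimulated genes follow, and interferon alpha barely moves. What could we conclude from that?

Your qPCR reports transcript abundance relative to GAPDH, so I would first ask what else could raise those ratios. Shearing injures cells and can induce TNF and other stress genes. However, your mock organoids are sheared and suspended in the same way, so injury alone would lift both arms and leave no difference between them. A fall in GAPDH could also inflate the ratios, but it would have to be severalfold, would show in the raw Ct values, and would lift interferon alpha along with everything else. Early type III interferon followed by interferon-stimulated genes is instead the sequence expected from double-stranded RNA sensing.

The two species might also take up different amounts of poly(I:C), since fragment size, mucus and endocytosis all affect delivery. That could easily shift the size of the response, and would matter if you claimed that bats respond more strongly. To undermine your question about gene classes, though, delivery would have to be too poor to trigger one species, and every line responds clearly.

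The flat interferon alpha deserves a thought because it is a multigene family, and primers can miss subtypes. Your primers are validated, and intestinal epithelium normally favours type III interferon, so a large hidden response is unlikely. I would simply limit that statement to the subtypes your assays cover.

You could conclude that horseshoe bat and human gut organoids mount a qualitatively similar response to poly(I:C), with early type III interferon and TNF, subsequent interferon-stimulated gene expression, and little induction of the interferon alpha measured. For the classes you tested, the answer is yes. The timing fits interferon driving the later genes, although it does not prove that link, identify the sensor, or show equal protection against a live virus.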